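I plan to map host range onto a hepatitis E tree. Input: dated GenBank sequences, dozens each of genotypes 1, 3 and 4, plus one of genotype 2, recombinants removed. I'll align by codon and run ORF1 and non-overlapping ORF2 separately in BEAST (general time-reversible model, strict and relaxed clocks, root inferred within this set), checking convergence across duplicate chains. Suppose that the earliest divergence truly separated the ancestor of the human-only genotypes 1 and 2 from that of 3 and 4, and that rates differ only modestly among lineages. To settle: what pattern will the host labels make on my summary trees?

With no outgroup, the clock places the root, and genotype 2 hangs on one long branch. Misrooting would be expected if a lineage ran fast or slow enough to mimic the deepest split, but rates differ only modestly here, and the relaxed clock allows for that. One sequence still supplies thousands of sites for placing genotype 2.

Both ORFs should therefore show two basal clades. One will hold genotype 1 and its sister, the lone genotype 2, with exclusively human labels. The other will hold genotypes 3 and 4, each with human sequences interspersed among those from pigs and any other sampled animals, such as boar, as expected from repeated zoonotic transmission.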